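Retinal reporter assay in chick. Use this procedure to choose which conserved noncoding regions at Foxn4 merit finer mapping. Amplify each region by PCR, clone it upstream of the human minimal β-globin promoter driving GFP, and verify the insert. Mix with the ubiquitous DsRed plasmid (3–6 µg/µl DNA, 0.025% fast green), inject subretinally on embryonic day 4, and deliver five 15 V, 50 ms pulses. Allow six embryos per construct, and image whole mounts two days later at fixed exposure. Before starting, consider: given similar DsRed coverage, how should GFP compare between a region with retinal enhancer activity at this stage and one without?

The first thing I'd consider is whether the vector lights up without an enhancer. The minimal β-globin promoter can leak, and concentrated plasmid adds many copies of backbone and insert that might carry incidental binding sites. To mislead you, though, that background would have to approach enhancer-driven expression. This promoter is normally very weak alone, and all constructs share it, so I'd expect a faint floor at most. An empty vector would show you where that lies.

The other additions could also contribute signal. DsRed has a green maturation intermediate, fast green can fluoresce in the far red, and pulse-damaged tissue can autofluoresce. However, the dye is dilute and has two days to disperse, the pulses are mild, and any green from DsRed should be weak and similar at matched expression. None is likely to mimic a convincing GFP-positive population.

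With similar DsRed coverage, an active region should give clearly more GFP within the red patch, often in just a subset of cells, while an inactive one should give little or none. Two days is enough for expression, so go ahead and map the reproducible positives, remembering that a negative applies only to the cells reached between days 4 and 6.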